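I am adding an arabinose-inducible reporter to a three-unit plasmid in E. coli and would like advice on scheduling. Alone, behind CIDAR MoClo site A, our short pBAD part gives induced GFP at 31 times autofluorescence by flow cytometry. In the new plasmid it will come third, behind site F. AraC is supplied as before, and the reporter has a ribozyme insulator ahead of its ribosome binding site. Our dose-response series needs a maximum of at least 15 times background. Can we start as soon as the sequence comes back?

Keep pBAD behind its original junction if you can, by placing that unit first. RNA polymerase contacts the region upstream of the -35 box, so a different four-base scar can change transcription about tenfold, and F is a poor site for pBAD. Your ribozyme cannot buffer this. A tenfold loss leaves 1 + (31 - 1)/10 = 4 times background.

If the order is fixed, screen spacers, because one designed to be inert is unreliable. Measure each junction you need and build in the worst. Insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each, then DpnI digestion and blunt ligation.

Run about two 96-well plates of clones through the cytometer, with and without arabinose and with AraC present. Choose those whose geometric means match your original in both states, then retest and sequence them. Move spacer and promoter together, and confirm that expression survives a junction change. Schedule the series only after measuring the finished plasmid, including any other unit you moved.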